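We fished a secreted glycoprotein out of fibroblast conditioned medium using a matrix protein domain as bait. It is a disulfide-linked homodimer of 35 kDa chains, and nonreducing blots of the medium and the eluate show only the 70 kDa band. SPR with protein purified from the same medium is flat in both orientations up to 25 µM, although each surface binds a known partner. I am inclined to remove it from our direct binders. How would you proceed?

A pull-down and an SPR run can disagree when they offer the bait different assembly states. A crude sample may supply free subunits of a noncovalent dimer, whereas the purified protein is assembled and conceals its interface in either orientation. Such hits deserve a retest after acid dissociation on the chip.

Your chains, however, are joined by a disulfide, and the material captured on the beads was the 70 kDa dimer. Both experiments therefore presented the same form. A pH pulse would not separate those chains anyway, so go ahead with your reading.

Review the reference-subtracted traces to make sure that binding to the reference channel has not masked a response. Confirm that the known partners still bound at the end of each run, and that the immobilized amounts would have given a signal well above noise. Then record that no direct binding was detected up to 25 µM under these conditions, and remove the candidate. If you want to explain its recovery, check the bead-only control and search the eluate for a bridging protein.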